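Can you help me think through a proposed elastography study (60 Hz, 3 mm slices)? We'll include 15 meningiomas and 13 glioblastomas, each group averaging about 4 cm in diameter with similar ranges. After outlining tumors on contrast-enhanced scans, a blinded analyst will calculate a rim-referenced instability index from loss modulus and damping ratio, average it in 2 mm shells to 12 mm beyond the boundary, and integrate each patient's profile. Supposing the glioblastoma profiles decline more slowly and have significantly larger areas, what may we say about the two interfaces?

The signal starts as a shear wave crossing the tumor boundary, with a wavelength of roughly 25–30 mm at 60 Hz. Inversion turns that motion into moduli, losing fine detail and spreading a sharp edge over several millimeters. Your 2 mm shells are therefore overlapping samples of a smooth profile. Could blurring create the longer glioblastoma tail? It would have to spread much farther in that group, yet processing is shared, and a firm, sharply bounded meningioma should produce at least as much edge artifact. Blurring limits any estimate of width but is unlikely to explain the ordering.

Next, the moduli become an index relative to the rim, which discards their absolute level, and are assigned to shells. The anatomy differs here. A meningioma's enhancing edge is usually its true surface, and its shells can run into CSF or skull, whereas glioblastoma shells usually contain edematous, infiltrated brain. Counting non-brain voxels as zeros could appreciably depress meningioma profiles, so average only valid brain voxels. The difference within brain is part of what you want to measure, although viewing the unreferenced maps will help show how much the rim contributes.

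Finally, shell averaging discards variation around the perimeter, and integration merges height with reach, making the slower decline a useful companion to the area. Fixed distances could confound a comparison of small and large tumors, through curvature and mass effect. That would require a substantial size imbalance, however, and your groups have similar means and ranges. Averaging also removes the direct effect of shell volume.

You could say that, on average, the mechanical disturbance measured by this index is greater overall and extends farther beyond the enhancing margin in glioblastomas, while meningiomas have a more confined transition. That fits a diffuse versus a circumscribed interface. It does not separate infiltration from edema or measure invasion depth, which would require spatially matched histology.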